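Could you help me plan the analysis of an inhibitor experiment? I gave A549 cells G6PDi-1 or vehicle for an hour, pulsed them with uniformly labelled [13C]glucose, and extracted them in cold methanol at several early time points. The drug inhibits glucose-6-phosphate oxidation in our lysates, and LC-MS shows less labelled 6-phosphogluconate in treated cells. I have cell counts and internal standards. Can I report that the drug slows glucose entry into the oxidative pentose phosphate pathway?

Yes, the ordinary reading fits. I would hesitate if you were following FDG, because inhibition measured with glucose-6-phosphate does not predict what happens to the fluorinated analogue. G6PDi-1 and DHEA can increase FDG uptake and its oxidised products even when G6PD knockdown decreases those products. That work needs assays with FDG-6-phosphate and separate G6PD and H6PD knockdowns. Reports are mixed, so check the direction yourself if you ever adopt that tracer.

Your label is carbon-13, so the enzyme meets chemically the same substrate in your cells as in your lysates. Proceed as usual.

1. Correct for natural isotope abundance, then normalise to the internal standard and cell count.
2. Confirm that glucose-6-phosphate labelling is comparable between groups, so that reduced label delivery does not explain the fall.
3. Plot labelled 6-phosphogluconate against time and compare its early appearance across independent cultures.

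If the difference holds, report it as consistent with reduced oxidative pathway entry through G6PD inhibition. An absolute flux would require kinetic modelling, but your conclusion needs no extra substrate assay or knockdown.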